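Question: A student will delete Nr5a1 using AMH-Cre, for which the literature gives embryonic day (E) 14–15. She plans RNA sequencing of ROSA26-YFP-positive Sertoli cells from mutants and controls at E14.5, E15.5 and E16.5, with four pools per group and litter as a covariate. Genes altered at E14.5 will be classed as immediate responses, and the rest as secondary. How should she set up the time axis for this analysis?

Model answer: Her classification measures elapsed time from a zero that she has taken from publications. A published date establishes that a process was under way by then. Sparse sampling, insensitive assays and surviving RNA or protein can all hide an earlier start, and every interval counted from that date then comes out too short.

Here, cells treated as freshly deleted at E14.5 may have lacked NR5A1 for a day or more. Secondary changes would be classed as immediate, and brief early responses could be missed. No statistical adjustment can recover stages that were never collected.

AMH-Cre can label essentially all Sertoli cells by E12.5. NR5A1 can be absent by E13.5, with its downstream targets declining over E13.5–14.5. Because results are mixed across laboratories, she should measure these timings in her colony before ordering libraries.

She should stain E11.5, E12.5, E13.5 and E14.5 gonads, sexing the youngest by PCR. In each embryo she should score the proportion of Sertoli cells with YFP and, separately, the proportion of labeled cells lacking NR5A1. The first dates recombination, provided that an unlabeled stage is found. The second supplies the zero for her analysis, expressed as an interval. If protein disappears between E12.5 and E13.5, she should sequence E12.5, E13.5 and E14.5.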